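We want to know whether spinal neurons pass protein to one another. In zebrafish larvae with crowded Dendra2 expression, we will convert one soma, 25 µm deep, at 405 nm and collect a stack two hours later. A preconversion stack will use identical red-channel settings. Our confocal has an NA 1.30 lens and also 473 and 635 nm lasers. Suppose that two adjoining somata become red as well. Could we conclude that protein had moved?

Reviewers will think first of autofluorescence, but your preconversion stack will reveal any red that was already there.

The weak point is that you infer movement from finding a label outside the spot where you meant to create it. That holds only if none was created elsewhere, and a beam capable of making the label alone makes some throughout its cone. At 405 nm, even with low power, somata above and below the target are converted directly. They would look like recipients although nothing had passed between cells, so you could not conclude that transfer had occurred.

Start from a tighter mark by using primed conversion. Blue light puts Dendra2 into a short-lived state that red light then converts, and this double requirement probably accounts for the confinement. With your lens, the microscope needs no modification to keep the beams apart. Expect roughly 4–8 µm axially, although that estimate rests on gels.

Set 2–4 µW of 473 nm and 1–2 mW of 635 nm at the sample. Scan both at once, at about 2 µs per pixel, over a 4–5 µm circle well inside the soma. Take a stack immediately and examine it from the side. Count a neighbor as a candidate recipient only if it is unconverted then and red two hours later.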